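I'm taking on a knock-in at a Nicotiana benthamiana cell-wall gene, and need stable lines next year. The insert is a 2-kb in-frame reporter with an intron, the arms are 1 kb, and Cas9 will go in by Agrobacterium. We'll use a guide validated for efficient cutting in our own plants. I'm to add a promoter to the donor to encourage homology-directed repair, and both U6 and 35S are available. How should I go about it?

Poor cutting would be most people's first concern, but the validated guide takes care of that.

What strikes me is that I'm framing this as a choice of part, when I also have to choose where it goes and which way it faces. If those choices are fixed without thought, a failure gets charged to the part, and swapping parts never explores the choice that was skipped.

I can see myself putting U6 ahead of the left arm, finding no gain and blaming early termination by polymerase III. I'd move to 35S or give up on promoters, perhaps ending the year without a line.

Yet U6 can help with a 2-kb insert. At the right end it can give about a fourfold increase, even where the left end gives none. Why is an open question, and with evidence from a single locus I shouldn't assume that my gene prefers the same end.

So 35S can wait. I'll make a donor without a promoter, one with U6 reading forward from outside the left arm, and one with U6 reading backward from outside the right. Guide sites will bracket each complete module. All will get identical nuclease and guides in at least three independent leaf infiltrations. At two days I'll divide each activity by the promoterless value, note any null against its particular placement, and take the strongest donor into regeneration.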